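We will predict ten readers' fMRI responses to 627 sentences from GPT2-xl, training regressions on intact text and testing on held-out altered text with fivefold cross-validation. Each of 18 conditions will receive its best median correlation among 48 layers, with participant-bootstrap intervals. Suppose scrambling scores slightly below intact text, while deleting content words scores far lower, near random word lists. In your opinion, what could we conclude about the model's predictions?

I first wonder how much is gained by choosing the best of 48 layers on the same data that supply the score. With 627 sentences, one voxel's correlation has a sampling error of roughly 0.04. The maximum of 48 independent draws sits a little over two standard errors high, giving about 0.09 as a pessimistic figure. But neighboring layers are very similar, and taking medians across voxels and readers reduces the noise, so my rough expectation is 0.01 to 0.03.

Every condition gets that advantage, including the random lists. If intact text scores around 0.3 and content deletion around 0.1, selection would need a differential effect near 0.2 to create the gap. It is far too small, and probably helps weak conditions most. It could blur the slight scrambling cost or lift a null score above zero, and bootstrapping participants after selection wouldn't remove that bias.

Then I ask whether deletion simply leaves the model too little input. Removing content words takes away roughly half of a sentence, while scrambling keeps everything. Shortening could contribute, but random lists supply words and still score poorly, and the remaining words, such as "the" and "of", hardly distinguish one sentence from another. Losing the informative words is much the likelier explanation.

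Finally I compare timescales. Words are processed over hundreds of milliseconds, whereas the hemodynamic response spreads over several seconds. Brief effects of word order may be poorly represented in the signal being predicted. That limits claims about the brain, but leaves the comparison between model inputs intact.

I would conclude that this mapping's predictive success depends mainly on which content words are present and comparatively little on their order, with function words alone adding little beyond the random baseline. I would treat the absolute scores as slightly optimistic. Since the readers saw only intact sentences, the result doesn't show that their brains are indifferent to syntax.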